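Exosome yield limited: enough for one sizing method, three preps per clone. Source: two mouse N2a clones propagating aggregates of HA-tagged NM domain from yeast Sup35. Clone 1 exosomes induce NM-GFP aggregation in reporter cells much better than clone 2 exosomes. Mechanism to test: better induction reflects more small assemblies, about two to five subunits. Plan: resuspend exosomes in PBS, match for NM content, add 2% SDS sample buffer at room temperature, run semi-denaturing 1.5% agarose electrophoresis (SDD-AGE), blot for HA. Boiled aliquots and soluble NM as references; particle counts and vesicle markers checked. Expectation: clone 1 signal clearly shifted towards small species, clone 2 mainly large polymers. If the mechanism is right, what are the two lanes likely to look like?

I need to work out where a two- to five-subunit assembly would end up on this blot. It starts inside a vesicle, and 2% SDS should dissolve the membrane and release it, so trapping is unlikely. Matching NM content and checking particles and markers takes care of gross loading differences.

Next it sits in the SDS. Mature NM amyloid survives this at room temperature, which is why SDD-AGE works. A dimer or pentamer has far fewer stabilising contacts, and nothing here establishes that it is resistant. It could well fall apart into monomer before entering the gel.

Suppose it survives. NM is roughly 30 kDa, so I am looking for about 60–150 kDa. A 1.5% agarose gel separates polymers in the megadalton range and barely sieves proteins this small. The oligomers would run in or beside the broad monomer zone. Either way, they end up looking like soluble NM. The boiled and soluble references mark that position but cannot tell me what arrived there.

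So even if the mechanism is right, I expect both lanes to show a high polymer smear and a fast, monomer-like zone, and they may look much alike. If oligomers make up a large share of clone 1's NM, its fast zone could be stronger, but extra inert monomer would look identical. A shifted smear would report on much larger polymers. Neither similarity nor difference would test my idea, and I would have spent the material.

I need to fix the subunit contacts before detergent and then use a gel that resolves this range. Glutaraldehyde crosses membranes, so it can crosslink NM within intact exosomes, and gradient SDS-PAGE should separate monomer through pentamer. The risk is that partial crosslinking of large polymers, or capture of neighbouring proteins, also creates bands. Leaving samples unboiled should keep amyloid near the well, and regular spacing would favour NM multimers.

I will replace SDD-AGE with glutaraldehyde crosslinking, quenching, gradient SDS-PAGE and HA blotting on all three preps per clone. I will first set the crosslinker dose on cell lysate and soluble NM, to spare exosomes, and run an uncrosslinked aliquot beside each sample. A consistently stronger dimer-to-pentamer ladder in clone 1 would support the mechanism, though not prove that those species do the seeding.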